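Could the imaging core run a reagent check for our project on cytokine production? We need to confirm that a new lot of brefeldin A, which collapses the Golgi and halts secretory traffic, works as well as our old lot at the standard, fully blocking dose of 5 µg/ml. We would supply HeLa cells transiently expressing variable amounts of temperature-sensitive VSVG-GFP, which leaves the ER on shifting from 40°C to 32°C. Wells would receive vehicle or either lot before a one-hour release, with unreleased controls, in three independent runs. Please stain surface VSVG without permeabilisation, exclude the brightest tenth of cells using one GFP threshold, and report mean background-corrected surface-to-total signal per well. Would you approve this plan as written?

What matters for your check is whether a bad lot could look as good as the old one, so I have gone through the ways that might happen.

Both lots would appear to block if the temperature shift failed or the surface antibody did not work. Your vehicle wells would then also stay at the level of the unreleased controls, making the failure obvious. An hour at 32°C is normally enough for substantial VSVG delivery, so an inactive lot should stand out clearly. Leakage before release would show in the unreleased wells, and staining intact cells keeps retained protein out of the surface measurement.

Variable expression could distort the comparison, but dividing by total GFP largely accounts for it. Could excluding bright cells hide those that escape the block? It might remove some overloaded cells, but one threshold applies to all wells, and it is set on GFP, which reports protein made mostly before the drug was added. A short treatment should change that total very little, so the exclusion has no evident way to favour either lot. It also removes the cells most likely to saturate the detector.

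The strongest objection is that a somewhat weaker lot could still block completely at 5 µg/ml. That is true, and it would matter if you wanted to establish equal potency or use a lower dose. You are asking whether it works at the standard dose, however, and a lot that blocks fully there has met that requirement. A titration would answer a question you do not need answered.

Finally, HeLa cells are not your cytokine-producing cells, but brefeldin A acts on conserved trafficking machinery, and you are comparing two lots of the same compound, with the old one as your reference. I see little reason for a lot difference to be specific to cell type.

Yes, I would approve the plan as written, with good confidence. If vehicle wells show clear surface delivery and both lots hold the signal near the unreleased level across the three runs, put the new lot into use.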